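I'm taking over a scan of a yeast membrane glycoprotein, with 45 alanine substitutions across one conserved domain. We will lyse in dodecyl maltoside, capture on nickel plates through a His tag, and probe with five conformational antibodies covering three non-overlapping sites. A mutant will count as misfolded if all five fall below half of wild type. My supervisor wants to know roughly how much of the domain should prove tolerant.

The obvious fear is mistaking a lost antibody contact for misfolding, but requiring losses at three separate sites takes care of that.

What bothers me is that the count comes after extraction and enrichment. Such steps might favour the presentable molecules or change how they display their surfaces, and then the number of failures belongs partly to the method.

With lectin capture, lysates can yield far fewer misfolding flags than stained cells do, though the cause is unsettled and other regions agree well. Nickel capture from yeast is different, so I have only a suspicion. Still, we too would be scoring dissolved, captured protein, and I might call the domain forgiving when it isn't.

I'll tell her that I can't forecast a fraction, and that the plate figure may be too generous. Retained binding in lysate won't establish tolerance without a test on protein still in membranes. I'll titrate both assays on wild type, then run the same panel and 50% rule by flow cytometry on fixed, permeabilized spheroplasts. All 45 go in, including the passes, and she'll get three counts: retained in both, impaired in both, and format-dependent.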